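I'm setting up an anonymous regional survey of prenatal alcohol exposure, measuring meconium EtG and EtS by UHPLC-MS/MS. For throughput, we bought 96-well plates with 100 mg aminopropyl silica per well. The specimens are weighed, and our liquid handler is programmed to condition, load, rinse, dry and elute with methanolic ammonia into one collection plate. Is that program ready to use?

The methanol in your ammonia reservoir will carry meconium interferences into the collection plate. Use 5:95 ammonium hydroxide (25%)/acetonitrile to collect EtS, leaving EtG and interferences bound. Next, program 1% formic acid in methanol, then methanol, both to waste. Following ammonia, this clears interferences while retaining EtG. Dry, then collect EtG in a second plate with 3% formic acid in methanol. Use 1 mL per step and evaporate the plates separately. Your sorbent may behave differently, so first assay every fraction from wells loaded with spiked meconium.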